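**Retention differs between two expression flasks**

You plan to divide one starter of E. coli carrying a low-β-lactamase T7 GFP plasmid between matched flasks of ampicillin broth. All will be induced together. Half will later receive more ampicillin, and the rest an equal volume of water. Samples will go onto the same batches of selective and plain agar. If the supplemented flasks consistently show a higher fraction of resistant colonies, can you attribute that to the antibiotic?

**Diagnosis:** Yes, the direct reading is right here. Attribution becomes a problem when two constructs with different marker expression are compared. Lowering β-lactamase can make ampicillin last longer while also improving retention in a way that needs no drug in the expression culture. That comparison requires both constructs to be induced with and without antibiotic.

Your flasks share one construct and one starter. They begin with the same marker and the same proportion of plasmid-free cells, and the added ampicillin is the only thing you vary. A consistent difference therefore follows from that addition.

**Action:** Divide the selective colony count by the plain count for each flask, allowing for dilution. As in any retention assay, use plates on which carriers grow fully and the empty host dies. Subtract the water-treated value from the supplemented value at the same sampling time, and give the variation among flasks.

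**Resolution:** You need no second construct or drug-free series to answer this question. If the supplemented flasks come out consistently higher, report that extra ampicillin raised the fraction of viable cells carrying plasmid under these conditions.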